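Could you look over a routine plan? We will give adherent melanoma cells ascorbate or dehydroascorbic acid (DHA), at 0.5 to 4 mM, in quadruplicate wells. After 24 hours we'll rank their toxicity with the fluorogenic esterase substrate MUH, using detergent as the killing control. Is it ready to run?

Nearly. You are inferring cell number from work done by the treated cells. Whenever a treatment can reach the step that generates a signal, the reading can move independently of the quantity you want. In Raman microscopy, a voltage that turns liquid crystal molecules also distorts the focus, so an optical change gets counted as molecular movement.

Your vulnerable step is ester cleavage: more activity per cell could make a depleted well look full. In glioblastoma cells, MUH can barely respond to DHA while sulforhodamine B (SRB) protein staining falls by up to half, although the assays agree for ascorbate. The mechanism is untested, and in melanoma this is only a suspicion.

So after reading MUH, wash the same wells, fix in 10% trichloroacetic acid for 30 minutes at 4 °C, and stain with SRB. Count parallel wells too. If both fall while MUH stays flat, trust them.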